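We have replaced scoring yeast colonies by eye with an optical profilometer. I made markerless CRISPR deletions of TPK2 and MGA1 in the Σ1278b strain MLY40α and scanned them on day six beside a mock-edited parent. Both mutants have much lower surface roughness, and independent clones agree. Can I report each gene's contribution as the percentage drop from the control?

Not yet. MLY40α carries a RIM15 nonsense allele, 1216G>T, which its nominally congenic partner MLY41a lacks. Alone it hardly flattens colonies, but it greatly strengthens the otherwise weak effects of both deletions. Your scans therefore measure double mutants, and dividing by the mock-edited control leaves that interaction in the percentage.

Sequence RIM15 in MLY41a to confirm it is intact, repeat the edits there, and scan against that parent. Expect much smaller drops. Keep comparisons within one mating type, because MATα colonies in this lineage are somewhat less complex regardless of RIM15.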